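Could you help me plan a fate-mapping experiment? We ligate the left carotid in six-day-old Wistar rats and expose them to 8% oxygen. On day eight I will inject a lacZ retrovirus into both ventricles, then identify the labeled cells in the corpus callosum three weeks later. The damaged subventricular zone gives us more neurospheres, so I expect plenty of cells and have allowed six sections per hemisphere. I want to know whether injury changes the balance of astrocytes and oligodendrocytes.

First, harvest a few pups 48 hours after injection and calculate R, the labeled count on the damaged side divided by that on the other. Expect a value below one. Your neurospheres reflect rare stem cells that survive and expand, whereas the virus mostly enters dividing progenitors, which are probably still depleted on day eight. The evidence is too limited to supply your R, so rely on this pilot.

Then proceed as follows.

1. Allow about 6/R sections on the damaged side. If R is one half, that means twelve.
2. Include hypoxia-only shams to test your contralateral baseline.
3. At three weeks, stain for GFAP and GST-pi, keeping faint and double-negative cells in their own category.
4. Measure R again in the callosum, correcting for unequal sampling. A further drop suggests poorer survival or expansion.
5. Report percentages and counts. Each fate's count ratio is that callosal R × (damaged fraction / contralateral fraction).

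Before calling any shift a change of fate, count dividing cells at injection and stain for apoptosis afterward in littermates, since selective loss can also alter the balance.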